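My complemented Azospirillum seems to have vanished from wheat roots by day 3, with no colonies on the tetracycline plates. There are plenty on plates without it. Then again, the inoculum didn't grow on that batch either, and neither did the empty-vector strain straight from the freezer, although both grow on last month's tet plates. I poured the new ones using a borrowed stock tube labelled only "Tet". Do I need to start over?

No, you probably don't. The new plates are almost certainly at fault, since both resistant strains fail on them and grow on the old batch. Most likely the borrowed stock was more concentrated than you assumed, though it could also be a different antibiotic.

Make your own tetracycline hydrochloride stock at 10 mg/mL in 70% ethanol and store it in the dark at -20°C. Pour plates at last month's concentration, adding the antibiotic once the agar has cooled to about 50°C. Streak the empty-vector strain and the plasmid-free parent on one, and expect only the first to grow.

You can recover day 3 from your antibiotic-free plates. Patch 50 to 100 colonies per sample onto good tet plates, then onto plain ones. Multiplying the resistant fraction by the total count estimates your plasmid-carrying population. If the roots weren't grown aseptically, confirm by PCR that a few are your strain. Any refrigerated root homogenate is worth replating too, although its counts may have drifted.

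If most patches grow, carry on with your remaining harvests. If few do while the controls behave, you also have plasmid loss or contamination, and only then would I consider repeating the experiment. For now, keep the plants going and put those day 3 plates in the fridge.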